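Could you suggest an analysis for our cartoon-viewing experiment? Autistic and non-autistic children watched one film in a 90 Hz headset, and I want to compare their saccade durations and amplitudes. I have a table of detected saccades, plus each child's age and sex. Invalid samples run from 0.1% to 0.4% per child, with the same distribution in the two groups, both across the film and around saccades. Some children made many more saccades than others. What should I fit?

At 90 Hz, a typical saccade is captured in about five samples, so losing even one or two can shorten it or break it apart. When one group loses more than the other, this can create an apparent difference in eye movements, and a fit with percent invalid samples as a continuous covariate becomes essential. Your groups have the same small loss, including around saccades, so that imbalance is absent. You can use the ordinary comparison.

1. Apply the same saccade detection settings and inclusion rules to everyone, keeping only events that occurred during the film.
2. Reduce the table to one mean duration and one mean amplitude per child. This is the most important step for your data. Saccades from the same child are related, and treating them as independent would overstate your precision and give extra weight to children who made many.
3. Plot those means by group and against age. Trace any surprising value back to its recording, and check that the groups cover similar ages.
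4. Fit `duration ~ group + age + sex` and `amplitude ~ group + age + sex` by linear regression. With a single row for each child, you do not need a random intercept.
5. Inspect the residuals for strong skew, uneven spread and influential children. If spread grows with the mean, consider analyzing the logarithm of the outcome.
6. Report each group coefficient with its 95% confidence interval, in milliseconds or degrees, or as a ratio if you used logarithms. Name a primary outcome beforehand or allow for testing two.

In the methods section, give the sampling rate and each group's invalid sample percentages so that readers can see tracking was comparable. You can then interpret the coefficients in the usual way, as estimated group differences in saccades while watching this film.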